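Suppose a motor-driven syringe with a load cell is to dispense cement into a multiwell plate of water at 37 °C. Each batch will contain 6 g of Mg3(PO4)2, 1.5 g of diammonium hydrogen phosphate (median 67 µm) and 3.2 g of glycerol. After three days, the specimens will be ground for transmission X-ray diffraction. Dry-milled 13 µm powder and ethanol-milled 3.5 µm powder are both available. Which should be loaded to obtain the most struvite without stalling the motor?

Start with all 6 g as the 13 µm powder. The reason follows from what makes up the diffraction result.

Write the crystalline mass fractions as S + D + R + O = 1, for struvite, dittmarite, residual Mg3(PO4)2 and any other phases. A change of powder then gives ΔS = −ΔR − ΔD − ΔO. The usual argument for milling assumes that R falls while the competing products stay put, so S must rise. In this paste both assumptions fail. With 3.5 µm powder, R does not fall and D roughly triples, while S drops to about a tenth of its coarse value. You must therefore fit dittmarite as well as struvite and starting powder. Even with coarse powder, expect some D, and R near two fifths.

Why should dittmarite appear? The best guess is that the setting paste runs short of water, as dittmarite needs one crystal water and struvite six. Do fines make that worse by keeping water out? Perhaps, though long milling could instead yield a more reactive powder that favours dittmarite with water freely available.

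Next consider the motor. Call the fresh coarse paste's force F. All-fine paste needs more than 2F, so it loses on both counts. Interpolation would suggest that blends are also worse, but 4.5 g of coarse powder with 1.5 g of fines needs only about F/3, while giving up some struvite. A month's storage multiplies that by four or five, giving roughly 1.5F and erasing the gain.

Finally, read the load cell with the intended syringe, using paste of the intended age. A narrower barrel with a wider outlet lowers the force, and drying the ingredients before mixing is worth a try against stiffening.

Load the coarse paste if the motor can drive it. If it cannot, load the freshly mixed three-to-one blend.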